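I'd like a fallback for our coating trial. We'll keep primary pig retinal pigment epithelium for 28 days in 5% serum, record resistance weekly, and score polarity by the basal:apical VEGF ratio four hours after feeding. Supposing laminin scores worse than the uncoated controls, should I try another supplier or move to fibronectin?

Either substitute would leave you testing a material through which half of your readout has to travel. If a material interferes with the reporting, swapping it for others merely screens for the least interference.

Laminin may sequester VEGF released beneath the cells. That remains conjecture, but it can certainly give a flat four-hour ratio with well-polarized cells, so you might discard a coating that works.

Your next move should be to examine those same membranes. Fix them for 30 minutes in 4% paraformaldehyde, take them through graded sucrose, and stain 10 µm cryosections for BEST1, a basolateral membrane protein. Let the basolateral:apical ratio of intensity per area, averaged across donors, decide the ranking. Extending VEGF collection to 24 hours is sensible, but isn't proven to remove coating effects, so use it only to back up the staining.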